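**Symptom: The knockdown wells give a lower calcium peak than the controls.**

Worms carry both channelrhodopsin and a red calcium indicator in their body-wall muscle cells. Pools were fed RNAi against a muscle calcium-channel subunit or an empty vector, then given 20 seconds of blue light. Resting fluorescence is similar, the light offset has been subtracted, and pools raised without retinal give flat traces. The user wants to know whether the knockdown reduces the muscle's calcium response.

**Action:** Compare the peaks as usual. Peak height can mislead when light drives the motor neurons, because a worm with poor vesicle loading or priming may reach a normal peak and merely fade sooner. That situation calls for two minutes of stimulation and a score of the decline. Here the channelrhodopsin is in the muscle, so the response does not depend on transmitter release. Calculate peak ΔF/F₀ for each well and compare the groups across at least three independent replicates. A consistently lower peak supports a reduced muscle calcium response.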